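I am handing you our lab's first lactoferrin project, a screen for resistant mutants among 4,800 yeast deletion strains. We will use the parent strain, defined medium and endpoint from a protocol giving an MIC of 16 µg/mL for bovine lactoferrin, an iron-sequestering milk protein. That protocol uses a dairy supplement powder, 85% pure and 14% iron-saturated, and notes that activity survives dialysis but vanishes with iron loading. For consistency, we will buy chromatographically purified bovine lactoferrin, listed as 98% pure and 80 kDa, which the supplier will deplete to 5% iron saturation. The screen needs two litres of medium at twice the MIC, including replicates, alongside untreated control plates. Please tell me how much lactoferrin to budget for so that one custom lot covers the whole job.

Two litres at 32 µg/mL requires 64 mg, provided that the MIC transfers from the supplement powder to the purified protein. Since there will be only one custom lot, that assumption determines the budget.

On paper the change is favourable. Higher purity and lower saturation give about 1.27 times as many empty iron sites per milligram, too small a difference to matter. The absolute capacity is more troubling. At 16 µg/mL, the powder supplies about 0.17 µM lactoferrin, which with two sites per molecule can bind about 0.3 µM more iron. Standard yeast nitrogen base is known to contain roughly 1.2 µM. Unless this medium is low in iron, sequestration by lactoferrin hardly explains the MIC.

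The powder is also 15% something else, amounting to 2.4 µg/mL at the MIC, which is enough for a potent antifungal component. Survival through dialysis argues against free citrate or another small chelator, but leaves other milk proteins, large fragments and tightly bound peptides. Loss of activity with iron loading seems to implicate lactoferrin, yet added iron could equally inactivate another binder or help yeast withstand a different injury. Neither observation shows that intact lactoferrin alone is responsible.

Purification could therefore remove much of the activity, leaving an MIC many times higher. This is a substantial risk, though not an established fact, and the laboratory has no result of its own against which to judge it. A routine margin on 64 mg would not cover a tenfold shift, and an underdosed screen would let nearly every strain appear resistant.

The lot size should not be fixed yet. First obtain about 20 mg of the same purified product, depleted by the same process, and determine its MIC on the parent under screening conditions, across twofold dilutions up to about 2 mg/mL, with the original powder alongside. Then order 6 mg for every µg/mL of measured MIC, which covers two litres at twice the MIC with 50% spare. That means about 100 mg if 16 µg/mL holds, but 3 g if it proves to be 500.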